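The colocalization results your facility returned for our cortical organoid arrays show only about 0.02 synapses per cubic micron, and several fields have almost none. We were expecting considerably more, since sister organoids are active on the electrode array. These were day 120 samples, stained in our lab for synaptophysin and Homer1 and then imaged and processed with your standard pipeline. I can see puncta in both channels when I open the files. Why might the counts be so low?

The count may well be real. Adult mouse cortex has roughly one synapse per cubic micron, but day 120 organoids are far less mature, and their synapses are sparse and patchy. A modest number of connected neurons can produce plenty of electrode activity, and growing on an array may itself change maturation. Puncta in both channels are also expected, because young neurons carry synaptic proteins in transport packets that have no partner.

Check first where the fields were taken. Progenitor zones, packed cell bodies and a necrotic core all contribute volume with few synapses. Overlay the detections on DAPI and, if you can restain, MAP2. If the empty fields fall in those regions, report density per volume of neuropil, sampling the outer neuronal zone consistently.

The next possibility is that our standard settings reject small, dim synapses. Mark about 50 pairs by eye in a good field, following them through adjacent sections, and compare them with the detections. If many are missed, the intensity threshold or minimum section span needs lowering. If partners are all offset in one direction, the channels need registering again. Compare any new settings with a control in which one channel is rotated 180 degrees, since looser criteria also add chance pairs.

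Finally, Homer1 may be limiting, either because immature synapses contain little or because the staining was weak. The separate channel counts will show whether it is much scarcer than synaptophysin. Stain a spare ribbon alongside similarly embedded mouse cortex, adding PSD-95 or GluN1. Poor Homer1 in both tissues points to the staining, while many synaptophysin puncta pairing only with the added marker means Homer1 is undercounting. Judge the mouse control by synapse density and try more concentrated primaries if it is low, since an overdiluted stain can look specific while missing most synapses. Synaptophysin with Homer1 also misses inhibitory synapses.

If the manual count agrees and the control stains well, I would accept the density and compare it across several organoids per condition. Electron microscopy of a sister organoid would provide an independent check if you need one.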